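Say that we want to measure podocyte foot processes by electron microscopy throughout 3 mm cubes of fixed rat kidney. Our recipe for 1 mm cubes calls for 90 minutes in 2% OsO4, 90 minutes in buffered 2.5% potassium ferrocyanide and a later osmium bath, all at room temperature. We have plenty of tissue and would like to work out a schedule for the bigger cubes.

Start from how each bath contributes to the final image.

First, osmium has to reach the centre. As a rule of thumb, the time t grows with the square of the penetration depth x:

t₂ ≈ t₁(x₂/x₁)²

The depth rises from 0.5 to 1.5 mm, so our starting estimate for the first bath is 1.5 × 9, or 13.5 hours.

It is tempting to multiply the next bath by nine too. However, the formula describes only how long a reagent takes to arrive. In brain, ferrocyanide also removes osmium, beginning at the surface and taking more as time passes, and very long exposure can break the tissue apart. The extent of that loss in kidney is unknown, which is a reason to test it here.

Nor can we simply minimise the time, since 90 minutes can leave gradients in 2 mm brain blocks.

Finally, the image records the whole process, including the later osmium bath. Brain blocks of that size can stain evenly and strongly after 17–22 hours of ferrocyanide followed by more osmium. Measuring metal loss midway therefore cannot choose the time for us.

It follows that we must vary this bath alone and judge finished tissue at two depths:

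1. Cut spare 3 mm cubes and give them identical first osmium baths.
2. Give them 1.5, 6, 12, 18 or 24 hours of ferrocyanide.
3. Complete all remaining staining and embedding identically.
4. Section through each centre and compare edge and core by electron microscopy.
5. If cores are weak, confirm osmium penetration and try longer in ferrocyanide. If rims are pale or damaged, check the later osmium step and try shorter.

Adopt a time that shows clear membranes in both regions, and change protocols if none does. If the series is impractical, cut the kidney to a size covered by a validated protocol and follow all its steps.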